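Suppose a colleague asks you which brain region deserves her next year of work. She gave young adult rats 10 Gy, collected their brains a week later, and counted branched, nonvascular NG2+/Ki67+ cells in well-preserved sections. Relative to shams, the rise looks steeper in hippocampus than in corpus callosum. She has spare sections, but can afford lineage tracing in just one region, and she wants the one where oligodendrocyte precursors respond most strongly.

If you pick the hippocampus straight away, you may be crediting precursors with divisions that belong to microglia. A dividing microglial cell can stain for NG2 and hold on to its branches in tissue that looks perfectly healthy. At this age, dose and time, expect around eight times the usual number of dividing microglia. And the distortion is probably worse in gray matter, where dividing precursors start out roughly ten times scarcer.

So have her stain those spare sections for Ki67, NG2 and Iba1 together. She should inspect each nucleus in half-micron confocal steps and set aside the Iba1+ cells. On additional sections, she should confirm that nearly all NG2+/Iba1− cells carry PDGFRα.

Now, for each region and group, let c be the Iba1+ share of NG2+/Ki67+ cells. She must measure it, because there is no established value to borrow. Multiply each region's fold change by (1 − c_treated)/(1 − c_sham), and then rank the regions. The hippocampus may well still win, since precursors really do respond, but now her choice rests on the right cells.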